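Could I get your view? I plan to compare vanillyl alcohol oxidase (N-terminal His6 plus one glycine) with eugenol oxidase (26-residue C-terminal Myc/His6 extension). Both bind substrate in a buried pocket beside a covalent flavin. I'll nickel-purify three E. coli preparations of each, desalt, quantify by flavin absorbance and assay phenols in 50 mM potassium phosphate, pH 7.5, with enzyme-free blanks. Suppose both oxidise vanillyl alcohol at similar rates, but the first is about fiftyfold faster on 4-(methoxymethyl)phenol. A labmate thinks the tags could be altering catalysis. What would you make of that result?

Your labmate's idea is reasonable in principle, since a tag can disturb folding, assembly or flavin incorporation, and your two constructs are tagged differently. But those faults would usually lower activity on every substrate. Similar rates on vanillyl alcohol show that both enzymes are competent, and quantifying by flavin largely removes any difference in apoprotein content.

To explain your result, a tag would have to shift the preference between two small, similar phenols about fiftyfold. That discrimination arises mainly from the residues lining the buried pocket and how they position the substrate against the flavin. A flexible terminal extension, even one of 26 residues, might plausibly cause a modest rate change, but such a large, selective effect is unlikely.

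If you measure at one substrate concentration, the gap could reflect Km, kcat or both. That affects how you describe the difference, and saturation curves would separate them.

I would read this as a real difference in substrate specificity, with vanillyl alcohol oxidase handling 4-(methoxymethyl)phenol far better than eugenol oxidase does. Report the roughly fiftyfold ratio with your assay conditions and constructs stated. You don't need to remove the tags to draw that conclusion.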